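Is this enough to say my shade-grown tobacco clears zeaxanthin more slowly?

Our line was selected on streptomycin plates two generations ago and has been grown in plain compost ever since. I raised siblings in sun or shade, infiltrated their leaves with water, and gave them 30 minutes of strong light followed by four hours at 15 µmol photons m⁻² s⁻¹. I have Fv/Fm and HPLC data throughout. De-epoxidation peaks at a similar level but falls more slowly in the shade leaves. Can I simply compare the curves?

Yes, the ordinary comparison is right for these plants.

Streptomycin matters when it is in the leaves being tested, typically after infiltration to stop photosystem II repair. It can then delay epoxidation without any telltale change in Fv/Fm, and the pigment curve may no longer represent an untreated leaf. In your case the exposure ended with the grandparents. The leaves you measured received only water, so there is no antibiotic block to account for and no extra drug control to run.

Express every sample as 100 × (Z + 0.5A)/(V + A + Z), where Z is zeaxanthin, A is antheraxanthin and V is violaxanthin. Fit the decline for each plant, starting at the end of the bright period, and compare the fitted rates between growth conditions. Count plants as your replicates, since leaves from one plant are not independent.

Your recovery light is suitable for the epoxidase, and the similar peaks make interpretation straightforward. If the confidence interval supports a difference, report slower net epoxidation in the shade-grown plants.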